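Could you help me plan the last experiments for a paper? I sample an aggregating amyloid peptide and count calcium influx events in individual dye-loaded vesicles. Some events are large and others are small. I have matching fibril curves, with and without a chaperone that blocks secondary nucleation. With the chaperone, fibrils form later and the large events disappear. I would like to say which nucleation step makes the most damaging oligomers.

For now, report that the large events were abolished and that their origin is unresolved. Blocking fibril surfaces should leave primary production intact, so complete loss warns that the chaperone may neutralise oligomers after they form. The vanished population could be primary, while the surviving one is the real secondary product.

1. Count large and small events separately from early lag to plateau at several monomer concentrations. Compare inhibited reactions at their own half-times.
2. Plot each count against fibril mass. A substantial rise before fibrils accumulate suggests primary formation, whereas secondary products rise with the fibrils.
3. Add about 2% fibril seeds and confirm that the lag largely disappears. Secondary products should now dominate.
4. Repeat the unseeded reaction with a chemically unrelated secondary-nucleation inhibitor, which should spare a primary population.
5. Add your chaperone to preformed aggregates containing both populations. Losing the large events here would show that it acts after formation.

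Name a pathway only when these tests agree. Lost activity alone proves neither binding nor disassembly.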